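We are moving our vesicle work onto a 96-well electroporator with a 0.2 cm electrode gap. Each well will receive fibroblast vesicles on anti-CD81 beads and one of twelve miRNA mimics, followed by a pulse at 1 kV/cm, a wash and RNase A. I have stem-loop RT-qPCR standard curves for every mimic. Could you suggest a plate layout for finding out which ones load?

Every well contains antibody beads, which adsorb mimic. That coating partly withstands washing and RNase A, so successful wells can resemble unpulsed ones.

Before dispensing, incubate the bead suspension for 5 minutes with poly(A) carrier RNA at about 25 µg/mL. Only then add the mimics. Give each mimic wells at 0, 1 and 3 kV/cm (600 V for the highest), since the usual field may underload.

Transfer to plates and other cargoes is unproven. Reserve unblocked, unpulsed wells for each mimic to verify that carrier reduces its background.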